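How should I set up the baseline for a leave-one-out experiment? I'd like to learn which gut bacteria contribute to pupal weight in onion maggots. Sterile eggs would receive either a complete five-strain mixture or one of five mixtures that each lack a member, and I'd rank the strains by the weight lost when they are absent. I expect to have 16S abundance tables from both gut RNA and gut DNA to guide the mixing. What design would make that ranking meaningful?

Most people would copy the RNA table to get the "living" community, then start removing strains. In onion maggots that gives a harmful baseline, with fewer survivors than among germ-free larvae. A removal could then look beneficial simply because it eases a bad mixture, and your weights would come only from the larvae that withstood it.

Take the proportions from DNA, which gives normal survival with the same strains. Grow the isolates separately, adjust them to one density based on plate counts of the feeding substrate, and combine them by volume.

Before any removals, rear larvae on that complete mixture beside natural-community and germ-free groups. Findings on DNA versus RNA vary among labs, and your whole ranking rests on this baseline. Compare survival and weight, since eggs hatch normally even when the mixture is harmful.

If the complete mixture falls short of the natural community, revise its ratios or members first. If it matches, run the five omissions at the same total dose, keeping the remaining strains in their relative proportions and reporting survival beside each weight.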